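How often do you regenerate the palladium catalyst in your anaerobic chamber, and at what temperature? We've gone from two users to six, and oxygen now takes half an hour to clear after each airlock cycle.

With six users, I'd regenerate twice a week, up from the usual weekly schedule. Two hours at about 160 °C in a dry oven is typical, but check your manual for the holder's temperature limit. Keep a spare set so a fresh one can go straight in once cool.

Slow clearance has three likely causes, in this order:

1. The catalyst is damp. More airlock cycles make more water, which coats the pellets. Bake it, and regenerate the desiccant at the same time.
2. Hydrogen is low, because the extra oxygen consumes it. Refresh the atmosphere with your usual mix to hold about 2.5 to 3.5%, staying below 4%.
3. More oxygen is getting in. Check the airlock seals and vacuum depth, make sure nobody is shortening the cycles, and batch your transfers.

Read the hydrogen level first, then fit a freshly baked catalyst and cycle the empty airlock. A large oxygen spike implicates the airlock, while oxygen creeping up when nobody is working suggests a leak, often at the gloves or cuffs.

If a small spike still clears slowly with enough hydrogen and the fan running, replace the catalyst. Hydrogen sulphide from cultures poisons palladium and baking won't reliably restore it, so add an activated carbon scrubber if you grow faecal communities or other sulphide producers.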